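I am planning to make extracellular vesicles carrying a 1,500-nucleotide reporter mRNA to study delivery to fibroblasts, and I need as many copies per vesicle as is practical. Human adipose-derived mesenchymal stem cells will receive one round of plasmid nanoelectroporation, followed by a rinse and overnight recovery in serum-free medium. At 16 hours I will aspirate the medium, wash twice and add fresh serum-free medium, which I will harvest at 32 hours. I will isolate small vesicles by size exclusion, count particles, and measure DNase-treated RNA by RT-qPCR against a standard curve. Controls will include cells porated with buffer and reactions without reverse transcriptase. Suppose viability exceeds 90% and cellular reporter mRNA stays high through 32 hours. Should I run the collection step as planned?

Viability above 90% would make debris from dying cells a small concern, and DNase treatment with reactions lacking reverse transcriptase should tell you whether plasmid is being counted as message. A 1,500-nucleotide transcript can also fit inside a small vesicle. The harder issue is when your cells will release the vesicles that contain it.

Recovering overnight, washing and then conditioning fresh medium makes sense when cells secrete a steady product, because one interval is then much like another. Nanoelectroporation, though, is a brief injury as well as a way to deliver DNA. It admits calcium and provokes membrane repair and stress responses that promote vesicle release, and these subside as the cells recover. It also drives plasmid directly into the cell, so transcription can begin within hours. Abundant new message and stimulated vesicle production may therefore coincide mainly within the first 16 hours, in the medium you intend to aspirate.

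Does high cellular mRNA at 32 hours protect you? It shows that cargo remains available, but says little about its export. Unstimulated cells generally package long messages very sparsely, often at far less than one copy per vesicle. If loading falls back as your cells recover, the late harvest could contain plenty of particles and a clear signal above the buffer control, yet be much poorer than what you discarded. None of your controls would reveal the loss, and weak expression in fibroblasts might then look like a failure of delivery.

I think the early medium is more likely to be the richer, although I am less sure about copies per vesicle than total yield, since a burst of empty vesicles could dilute the loaded ones. Finding out costs one additional isolation.

So change the collection step. Save the medium at 16 hours as your main harvest, refeed, and process the 32-hour harvest separately. Because poration can leak free RNA into the early medium, compare RNase-protected copies per particle in the two, and let that settle the window for your delivery experiments.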